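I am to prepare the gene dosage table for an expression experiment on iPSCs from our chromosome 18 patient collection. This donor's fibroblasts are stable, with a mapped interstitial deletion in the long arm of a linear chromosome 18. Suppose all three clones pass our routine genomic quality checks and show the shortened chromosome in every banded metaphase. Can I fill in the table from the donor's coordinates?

A hasty answer would lump this donor in with ring 18 cases and reject a usable set of breakpoints. I should work out whether that concern applies before holding up the experiment.

The trouble arises in iPSCs that carry a ring. There, segments of that chromosome can be lost or gained even when the fibroblasts are stable and almost every spread still shows the ring. For such a line, I would want an array on DNA from the harvest used for RNA.

This donor's deletion lies inside an ordinary linear chromosome. There is no ring to change or be lose, so that reason for remapping each harvest is absent. General culture problems, such as trisomy 12 or 17, remain a matter for the routine checks, which these clones pass.

I will put the breakpoints and gene annotation on the same genome build, assign one copy to genes inside the deletion and two to the rest of chromosome 18, and flag any gene that straddles a boundary. The table goes ahead from the donor's coordinates.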